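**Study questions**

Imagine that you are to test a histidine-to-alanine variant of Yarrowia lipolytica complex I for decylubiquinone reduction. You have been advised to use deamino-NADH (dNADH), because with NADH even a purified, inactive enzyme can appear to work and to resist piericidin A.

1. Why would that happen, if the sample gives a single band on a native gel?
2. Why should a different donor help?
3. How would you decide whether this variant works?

1. The rate belongs to NDH2, an alternative NADH dehydrogenase that is largely insensitive to piericidin. It can co-purify through nickel-affinity and size-exclusion steps, even in samples that look homogeneous on native gels.

2. Complex I oxidizes both donors, but NDH2 uses dNADH poorly. Switching largely removes the false rate, leaving a small background.

3. Assay variant and wild type with 200 µM dNADH, with and without 1 µM piericidin A. Credit the variant with turnover if it shows a piericidin-sensitive rate above that of inhibited wild type.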